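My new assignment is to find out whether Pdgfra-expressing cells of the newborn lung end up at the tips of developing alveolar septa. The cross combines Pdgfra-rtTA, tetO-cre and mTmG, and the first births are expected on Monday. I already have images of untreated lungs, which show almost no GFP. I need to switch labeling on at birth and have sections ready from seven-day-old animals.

Simply changing the mother's food could leave many tips falsely unlabeled, probably because her milk would supply too little doxycycline. The newborns need a dose of their own. On P0, I'll give each one 100 mg/kg intraperitoneally, which means 16 µL of a 10 mg/mL solution for a 1.6 g pup. Only then will their mother start 625 mg/kg doxycycline chow, continuing to P7. The gain is said to be large but has no figures behind it, so I'll verify what fraction of PDGFRα-positive cells actually turn green.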